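To purify astrocytes, researchers often capture brain cells with the antibody ACSA-2. From young mouse forebrain, however, a substantial share of the harvest belongs to the myelin-forming lineage, probably through a shared antigen, and its RNA passes for astrocyte RNA.

To target GABA-releasing neurons, fly researchers use a genetic switch called VGAT-Gal4. In larvae it also operates in insulin-producing cells, whose effects on growth can be misassigned. Each reagent reaches beyond the population that made its reputation.

**A protocol for review**

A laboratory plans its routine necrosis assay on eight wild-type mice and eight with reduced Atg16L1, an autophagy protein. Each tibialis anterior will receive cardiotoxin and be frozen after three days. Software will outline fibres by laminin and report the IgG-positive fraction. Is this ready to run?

The assay carries a one-marker definition into a new genotype, where lookalike cells may be counted with the real ones. As the antibody gathers extra brain cells and the switch reaches extra neurons, IgG can enter living fibres along with dead ones. Necrosis would be overstated selectively in the mutants.

The protocol needs amending, because in this line IgG uptake and dystrophin internalisation can span most of the muscle, in fibres that seem to recover. Add a nuclear stain and adjacent H&E sections. Working blind, assign positive fibres with normal dimensions and shape, peripheral nuclei and no neighbouring infiltrate to a separate leaky class. Include a day 6 cohort, in which survival predicts full-sized, IgG-negative fibres without central nuclei.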